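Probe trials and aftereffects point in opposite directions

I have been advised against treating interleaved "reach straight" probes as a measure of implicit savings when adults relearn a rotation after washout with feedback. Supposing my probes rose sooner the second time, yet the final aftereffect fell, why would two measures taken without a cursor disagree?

The aftereffect shrinks after feedback washout, and that feedback itself suppresses later adaptation. Probes can nevertheless show a small early gain, though the evidence is statistically weak and was identified in hindsight. Its cause is unsettled. People may sometimes fail to drop their aim, which is larger early in relearning, but leftover adaptation or savings in another implicit process would also fit.

Clamped feedback measures recalibration whichever is right. Use it for both exposures, finish each with a no-feedback aftereffect block, and compare relearning with a first-exposure control given equal practice with an accurate cursor.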